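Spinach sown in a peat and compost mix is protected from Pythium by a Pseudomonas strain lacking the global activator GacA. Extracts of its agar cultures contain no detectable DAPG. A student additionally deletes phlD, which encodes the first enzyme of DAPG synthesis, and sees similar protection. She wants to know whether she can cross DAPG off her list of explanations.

Question 1. Do her observations exclude DAPG?

Answer. No. PhlD makes phloroglucinol, and PhlABC converts it to DAPG. Losing GacA may leave enough converting activity to use phloroglucinol from the plant, the mix or other microbes. Both mutants could therefore make DAPG in pots while making none on agar.

Question 2. Which experiments would be informative?

Answer. Above all, she should delete phlA in frame in the gacA background and compare the gacA, gacA phlD and gacA phlA strains in the same mix. She should also grow each with and without phloroglucinol, measuring inhibition and DAPG by HPLC. A starting dose is 50 µg/mL in agar, with solvent and phloroglucinol-only controls to confirm that neither inhibits Pythium.

Question 3. What outcome would implicate an outside precursor?

Answer. Only the phlA deletion would weaken protection, and feeding would restore DAPG in just the other two strains. Evidence for this route in soil is narrow and indirect, so she should complement phlA, compare root colonization, and measure both compounds in the mix.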